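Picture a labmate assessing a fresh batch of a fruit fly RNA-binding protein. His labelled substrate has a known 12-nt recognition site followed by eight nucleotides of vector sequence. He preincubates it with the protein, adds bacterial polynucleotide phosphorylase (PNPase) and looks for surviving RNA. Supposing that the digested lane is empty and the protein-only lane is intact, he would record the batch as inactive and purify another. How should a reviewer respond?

The eight vector nucleotides after the site deserve attention. With at least one repeat protein, a short RNA bearing a tail of that length binds well enough to shift on a gel and is nevertheless degraded by PNPase. An empty lane therefore cannot establish that this batch is inactive. Experience is mixed across laboratories, so he needs to see how the fly protein behaves.

He should obtain a matching substrate that stops at the site's last nucleotide, or one beyond, and digest old and new substrates in the same session. On a 20% denaturing gel, he should compare each full-length band with its counterpart incubated with protein but no enzyme. Reactions with equal-mass BSA or a nonbinding RNA must be cleared before survival counts as specific.

Protection of the shorter substrate alone would show that the batch has binding activity and that future batch tests should use that RNA. If both are lost, he should keep the preparation, confirm binding by gel shift, and then try less PNPase or a longer site.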